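When does a negative test mean that nothing is there? An antibody against a receptor's HA tag can reveal the immature protein yet, for unknown reasons, overlook the more plentiful mature form. The blot looks convincing while most of the receptor goes uncounted.

Similarly, a short PCR target reveals papillomavirus insertion into human DNA only if the viral genome is disrupted within that target. Breaks elsewhere pass as intact virus. Each test covers some forms of its subject and is silent about the rest.

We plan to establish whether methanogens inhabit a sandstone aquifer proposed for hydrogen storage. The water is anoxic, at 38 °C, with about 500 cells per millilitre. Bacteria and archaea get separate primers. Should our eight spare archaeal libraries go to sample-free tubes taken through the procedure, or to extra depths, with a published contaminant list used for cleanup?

The second option entrusts every kind of contamination to one screen. Whatever a screen wasn't built to recognise gets through, like the mature receptor or the distant break. Here, stray methanogen DNA would count as aquifer life, and we might reject the site over hydrogen consumers that aren't there.

Choose the sample-free tubes. Archaea, methanogens included, occur in extraction blanks, but published lists derive mainly from bacterial surveys. In water this sparse, passing the list doesn't establish residence, however suitable the chemistry.

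1. Prepare field, drilling-water, extraction and no-template controls.
2. Amplify them with both primer sets, and sequence them even without visible product.
3. Before filtering, compare each methanogen's exact sequence, counts and prevalence between samples and controls.
4. Report recurring variants absent from controls as probable residents, and those comparably represented in controls as possible contaminants.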